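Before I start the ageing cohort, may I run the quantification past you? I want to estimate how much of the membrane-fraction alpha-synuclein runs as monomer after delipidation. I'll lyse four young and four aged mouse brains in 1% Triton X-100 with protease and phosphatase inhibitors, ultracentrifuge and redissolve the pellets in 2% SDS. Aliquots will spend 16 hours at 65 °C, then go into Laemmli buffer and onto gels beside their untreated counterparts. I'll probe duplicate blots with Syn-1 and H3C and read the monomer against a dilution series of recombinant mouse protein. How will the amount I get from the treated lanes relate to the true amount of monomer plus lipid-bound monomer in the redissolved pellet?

Let's follow the protein through the heating. Could we lose signal through heat damage? Alpha-synuclein has no stable fold to lose, SDS keeps it dissolved, and both antibodies recognise linear epitopes. We would need substantial cleavage or chemical modification, which is unlikely at 65 °C near neutral pH. Clipping near the C-terminus should also reveal itself as a smaller Syn-1 band that H3C misses.

Could we instead gain monomer from protein oligomers coming apart? That would require a sizeable pool that survives SDS and Laemmli buffer but yields to prolonged warming. Assuming these are wild-type mice, which don't normally develop synuclein inclusions, we'd expect a small contribution, although a gain on heating wouldn't itself prove lipid binding.

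We should also name the fraction carefully. Triton dissolves most membranes, so our pellet is the detergent-resistant fraction. That changes its label without affecting recovery from it.

So we should expect the treated lanes to approximate the true monomer plus lipid-bound monomer in that pellet, with no large systematic loss from heating. We'd keep the tubes sealed and buffered, heat the recombinant standards alongside, and read within their linear range. Treated minus untreated then estimates the monomer released or unmasked by treatment.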